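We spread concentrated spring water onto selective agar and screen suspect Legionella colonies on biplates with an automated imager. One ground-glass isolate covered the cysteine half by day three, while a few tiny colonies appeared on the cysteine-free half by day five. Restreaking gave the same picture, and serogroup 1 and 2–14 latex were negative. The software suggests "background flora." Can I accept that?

Override it with "presumptive L. pneumophila." Certain environmental strains keep growing feebly without cysteine and are also latex-negative, so your two exclusions can be wrong together, however the plates are read.

Submit the isolate for species-specific mip qPCR or duplicate MALDI-MS, requiring at least one score above 2.00. If either identifies L. pneumophila, confirm it and note the unusual reactions. An unidentified spectrum, or no access to testing, leaves it presumptive. Few such strains have been described, so appearance alone cannot establish that yours is one.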